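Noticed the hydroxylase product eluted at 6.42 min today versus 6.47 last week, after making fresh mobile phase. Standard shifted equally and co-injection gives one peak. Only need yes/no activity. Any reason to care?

No, a 0.05 minute shift (under 1%) is normal with fresh mobile phase. The standard moved equally and co-injection gives one peak, so your yes/no call stands. Just keep running the standard and a no-enzyme control with each set.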